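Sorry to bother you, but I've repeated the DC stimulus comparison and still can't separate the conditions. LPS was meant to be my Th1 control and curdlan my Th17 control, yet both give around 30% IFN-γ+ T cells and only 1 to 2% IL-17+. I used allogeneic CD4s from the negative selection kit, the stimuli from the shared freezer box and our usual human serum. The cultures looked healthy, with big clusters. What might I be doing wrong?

The likeliest problem is that your kit gives you total CD4s, including memory cells. In an allogeneic culture, existing Th1 cells expand and make IFN-γ almost regardless of how the DCs were treated, and 1 to 2% IL-17+ is about what blood CD4s give anyway. Big clusters only tell you that the cells were activated.

Check the kit label and stain for CD45RA, CCR7 and CD45RO. If memory cells are there, switch to a naive kit or sort, aiming for at least 95% purity.

There are three other possibilities, in this order:

- The shared stimuli may be mishandled or contaminated. Curdlan is insoluble and settles, so it's easy to add almost none, and filtering removes it. Endotoxin contamination can also make it resemble LPS. Use fresh stocks, starting with 100 ng/ml ultrapure LPS and 50 to 100 µg/ml well-suspended curdlan.

- The T cell stimulation may be too strong, which tends to favour Th1 over Th17. Compare one DC per 10 T cells with one per 40, and leave out IL-2 for the first five days.

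- Your serum lot may support Th17 poorly. Compare it with another lot or a serum-free medium such as X-VIVO 15.

To tell these apart quickly, run total and naive CD4s from one donor against unstimulated, LPS and curdlan DCs, using old and fresh stimuli. Save DC supernatants at 24 hours. Curdlan should give more IL-23 and IL-1β than LPS, and if it doesn't, fix the DC step first. If unstimulated DCs also give 30% IFN-γ with total CD4s, you're measuring the background alloresponse.

Adding 20 ng/ml IFN-γ with the LPS makes a better Th1 control because it boosts IL-12p70. Wash the DCs before adding T cells.

Even a good naive culture may give only a few percent IL-17+, so gate on divided cells and measure secreted IL-17A too. If the conditions still overlap, try autologous memory CD4s with low-dose anti-CD3, accepting that this measures Th17 expansion rather than priming.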